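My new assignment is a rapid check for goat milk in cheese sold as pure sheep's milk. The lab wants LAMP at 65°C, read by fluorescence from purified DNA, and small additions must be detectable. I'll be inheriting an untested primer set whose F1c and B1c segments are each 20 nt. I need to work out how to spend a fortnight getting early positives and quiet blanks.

My instinct is to try several more designs, but they would all share the conventional stem settings of 20-22 nt and Tm 60-65°C. A faster or cleaner assay often lies below that range, so I'll vary the stems of this set first.

How far can I rely on that? The improvement has been shown on one gene, with plasmid in the thousands of copies and guanidine in the mix. There, 16-18 nt stems save around a quarter of the reaction's time to threshold. Sensitivity remains an open question, so for traces of goat DNA I must measure it myself.

1. I'll remove two, four, six and eight bases from the 5′ ends of both F1c and B1c, giving matched pairs at 18, 16, 14 and 12 nt. The 20 nt pair is my control, and nothing else changes. I need several lengths because sets respond differently, and some never improve.

2. I'll work out nearest-neighbor Tm for each stem separately from the rest of its primer. My main interest is in 12-17 nt stems that melt above 45°C.

3. I'll run triplicate positives and four no-template wells per pair for 90 minutes, then pick the quickest pair with minimal signal in its worst blank.

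4. Should background linger, I'll continue toward Tm 35-40°C, where some sets finally come clean. Stems of around 10 nt can cost a lot of speed.

5. I'll set the winner against the original, giving each three strong positives, eight negatives and eight replicates at the smallest goat DNA input the original usually finds. Background could inflate those counts, so I'll check the low-input products on a gel for true ladders, as false products tend to smear.

A shortened pair that is quicker or cleaner and detects as often goes on to 20 negatives and a replicated dilution series in sheep cheese extract. Failing that, I'll use the original if it does the job and choose a new site if it doesn't.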